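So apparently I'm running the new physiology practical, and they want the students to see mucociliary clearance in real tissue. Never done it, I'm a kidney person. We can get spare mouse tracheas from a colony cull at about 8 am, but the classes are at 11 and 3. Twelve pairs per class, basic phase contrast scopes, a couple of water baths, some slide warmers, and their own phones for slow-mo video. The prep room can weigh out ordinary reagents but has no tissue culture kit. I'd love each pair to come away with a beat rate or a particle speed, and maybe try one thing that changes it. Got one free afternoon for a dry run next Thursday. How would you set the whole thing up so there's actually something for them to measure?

I'd have them measure particle speed on opened tracheas, which is easier than beat rate on basic scopes. Ask for 12 mice per class plus spares, or halve six tracheas lengthwise. Avoid cervical dislocation, which can tear them.

Dissect promptly into 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous glucose per litre, and hold the tissue in it in a 37°C water bath. It needs no gassing or sterility. Potassium and glucose keep mouse cilia beating all day, whereas plain saline or hours of chilling leave fewer cells beating.

Slit the tracheas lengthwise yourself and mount them lumen up in a shallow layer of this solution, with Vaseline supporting the coverslip. Add very dilute charcoal suspension. Students film at 10x with phones clamped to the eyepiece, calibrate against a stage micrometer and time ten particles. Expect a few to tens of micrometres per second, towards the larynx.

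For the intervention, compare room temperature with five minutes on a 37°C warmer, filming immediately because slides cool fast. Adding 100 µM ATP is a good extension, but its sustained effect needs calcium, so use, in mM, 140 NaCl, 5 KCl, 2 CaCl2, 1 MgCl2, 10 glucose and 10 HEPES, at pH 7.4. If particles won't move, rinse and try another spot, or film a tissue edge at 40x and 240 fps and count beats. Expect roughly 10 to 30 Hz, faster when warm and often by afternoon.

On Thursday, test tissue held for seven hours in both solutions, since the 3 pm class is your main risk and transport is less certain to last than beating. Save videos as backup. Mussel gill in seawater is a dependable substitute.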